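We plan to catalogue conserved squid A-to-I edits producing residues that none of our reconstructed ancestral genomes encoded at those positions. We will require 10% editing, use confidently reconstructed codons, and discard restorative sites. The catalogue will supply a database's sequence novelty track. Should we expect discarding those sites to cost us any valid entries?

Your filter sorts by ancestry, which misleads when past tolerance is read as present preference. Adaptive and compensatory editing both predict restoration, so a study of benefit should keep those sites, bound how many would prefer G if editability had no value, and look for the implied substitutions. Labs disagree on coleoid replacement rates, so check any such claim against species sampling and the rule for calling ancestral editing.

Your entries, however, are defined by ancestry itself. You may well discard adaptive sites, but however useful a restorative edit is, its product was encoded in an ancestor and cannot qualify. Expect to lose no valid entries at that step, and apply the filter as planned.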